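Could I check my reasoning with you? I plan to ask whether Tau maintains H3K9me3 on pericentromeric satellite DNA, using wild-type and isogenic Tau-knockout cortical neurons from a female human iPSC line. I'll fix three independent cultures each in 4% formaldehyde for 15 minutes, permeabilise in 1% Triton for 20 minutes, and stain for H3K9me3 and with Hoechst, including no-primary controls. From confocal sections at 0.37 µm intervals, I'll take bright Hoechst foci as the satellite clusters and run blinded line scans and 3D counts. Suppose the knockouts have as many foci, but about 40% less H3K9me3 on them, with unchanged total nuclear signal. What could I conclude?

Let's start with what a bright Hoechst spot represents. Hoechst reports dense, AT-rich DNA. In mouse nuclei, large blocks of AT-rich major satellite gather into chromocentres, so the spots are a good proxy for pericentromeres. Our neurons are human, though. Their satellite arrays vary in size and composition between chromosomes and generally don't form such distinct chromocentres. Some bright spots will contain satellite, but others will be perinucleolar or other condensed chromatin, and we will miss many arrays. The proxy would work only if nearly all our spots were satellite, which we can't expect here.

We also have a female line, so one prominent spot may be the inactive X. Its silencing can erode in iPSC culture and differ between clones, independently of Tau. That single body is unlikely to explain a 40% fall across many foci, but it could matter if we score only the brightest few.

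Unchanged counts and total signal don't rescue the identification. They argue against a general staining failure, but fit either redistribution of the mark or a change in which chromatin forms the spots.

So we could conclude that the knockouts have less H3K9me3 staining at Hoechst-dense regions, without detectable global loss. We couldn't yet say that Tau maintains it on pericentromeric satellites. For that, let's measure H3K9me3 within FISH-defined satellite II/III and alpha-satellite regions, or use ChIP-qPCR for those repeats normalised to H3. We should also identify the inactive X with XIST or H3K27me3, and restore Tau to exclude a clonal effect.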